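A fly researcher would naturally take plain agar for a neutral arena. Yet larvae stay on yeast paste containing Erwinia bacteria when it rests on plain agar, and soon leave when it rests on nutrient agar. The bacteria probably need fresh nutrients to make their repellent. More generally, a background chosen to interfere as little as possible can withhold what a response requires.

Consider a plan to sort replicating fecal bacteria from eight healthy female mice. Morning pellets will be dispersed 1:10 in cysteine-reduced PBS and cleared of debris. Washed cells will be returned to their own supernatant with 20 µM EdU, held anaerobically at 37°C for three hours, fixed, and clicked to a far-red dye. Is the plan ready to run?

This plan also expects activity from microbes given no fresh food, and underfed cells can look like incapable ones. The supernatant corresponds to the plain agar, and new DNA to the repellent. Expect essentially no labeled cells, probably because the diluted fluid cannot sustain replication. The sorting session would be wasted, and the dye might take the blame.

Change the medium first. Mix the supernatant 1:1 with reduced BHI broth containing hemin, which gives labeling comparable to pure broth. Include pure-broth and clicked no-EdU controls, and measure the labeled fraction before booking the sorter. Because the added food helps determine which cells respond, present the result as replication potential under these conditions, which may differ from replication in the mouse.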